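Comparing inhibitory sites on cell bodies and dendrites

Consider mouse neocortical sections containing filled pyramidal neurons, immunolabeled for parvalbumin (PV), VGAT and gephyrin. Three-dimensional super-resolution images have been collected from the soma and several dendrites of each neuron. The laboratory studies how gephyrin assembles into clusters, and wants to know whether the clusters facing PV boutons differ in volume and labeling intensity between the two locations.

Begin by deciding what population the measurement should represent. When the aim is to count all PV synapses, selecting by gephyrin distorts a comparison of soma and dendrites, since more somatic synapses have no detectable signal. Here the population is the gephyrin clusters themselves. A synapse without a detectable cluster offers no cluster volume to measure, so ordinary segmentation of the gephyrin channel is appropriate.

1. Confirm that both locations were imaged with the same settings, at similar depths, and without saturation. Otherwise, optical differences could resemble differences in assembly.
2. Reconstruct the cell surface from the fill, and mark the boundary between soma and dendrite by a consistent rule.
3. Measure background and use it to set size and intensity thresholds. Apply the same segmentation procedure throughout.
4. Retain gephyrin clusters at the filled cell's surface that face a bouton containing both PV and VGAT. An edge-to-edge gap of no more than 0.15 µm is a reasonable starting criterion. Check each assignment in three dimensions to exclude clusters in adjacent cells.
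5. Offset the gephyrin image and repeat the pairing to see how often such associations occur by chance.
6. Record the volume and background-subtracted intensity of every retained cluster. Flag objects near the resolution limit, whose apparent dimensions mostly reflect the microscope.
7. Compare somatic and dendritic distributions within each neuron, and then summarize by animal. Clusters from one cell are not independent replicates.
8. Repeat the analysis with somewhat higher and lower thresholds, because small, dim clusters are sensitive to that choice.

State the outcome as a comparison of detectable gephyrin clusters at PV contacts. If somatic clusters prove smaller or dimmer across reasonable settings, that is a finding about the scaffold, and it directly answers the laboratory's question.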